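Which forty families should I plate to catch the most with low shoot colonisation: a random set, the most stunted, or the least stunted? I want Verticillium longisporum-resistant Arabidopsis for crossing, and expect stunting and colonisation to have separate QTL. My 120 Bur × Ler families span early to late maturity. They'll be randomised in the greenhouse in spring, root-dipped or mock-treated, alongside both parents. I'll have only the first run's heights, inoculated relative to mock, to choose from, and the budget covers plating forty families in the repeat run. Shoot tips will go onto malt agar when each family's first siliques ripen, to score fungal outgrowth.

Forty families are a third of your population, so if thirty of the 120 had low colonisation, a random draw would catch about ten. Height can improve on that only if it shares something with colonisation. Separate QTL would remove the obvious reason to expect the least stunted plants to hold the least fungus, but they would not make the traits independent if both respond to development. Your families may differ in maturity by weeks, which is large beside a life cycle of two or three months.

The fungus needs a few weeks to establish and affect growth, while an early family can bolt and complete much of its stem elongation in about that time. Such a family may keep nearly its mock height simply by outrunning the damage. A late family spends much longer infected before its stem extends, so it has more opportunity to lose height. Dividing by mock height corrects for inherent stature, including the short Ler habit, but leaves this difference in exposure. Randomisation deals with bench position and also leaves it intact.

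Colonisation of the shoot tip plausibly runs the other way. Verticillium longisporum tends to spread upward as the host flowers and begins to senesce, so rapidly maturing plants can be heavily colonised while looking little affected. Slow plants can restrict it to the lower tissues and still suffer stunting. Their longer infection could give the fungus more time to climb, but spores can travel through xylem in days, so host restriction is more likely to be limiting than travel time. Plating at first silique ripening makes the stages comparable without erasing inherited differences in that restriction.

The least stunted set therefore risks concentrating early, well colonised families, while the most stunted should lean toward late families with cleaner tips. This link is an inference, and noisy ratios from one run will weaken it. If the traits prove independent, though, selecting on height does no worse on average than a random draw. I would plate the forty most stunted families.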